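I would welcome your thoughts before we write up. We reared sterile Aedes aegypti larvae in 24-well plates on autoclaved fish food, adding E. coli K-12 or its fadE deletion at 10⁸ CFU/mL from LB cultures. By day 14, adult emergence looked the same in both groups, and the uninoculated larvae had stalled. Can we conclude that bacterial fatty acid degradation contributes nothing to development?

Not yet. A heavy inoculum can hide this pathway's contribution, probably by delivering nutrients the bacteria would otherwise make from the diet. More replicates at 10⁸ would preserve that compensation.

Retest both strains, washed, at about 10³ CFU/mL alongside 10⁸, with equal food. If the parent fails at 10³, use the lowest dose that works. Plate the water over time and fourth instars to confirm that the mutant proliferates and colonises normally. If it does, yet yields fewer adults only at the low dose, your usual inoculum was masking a metabolic contribution.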